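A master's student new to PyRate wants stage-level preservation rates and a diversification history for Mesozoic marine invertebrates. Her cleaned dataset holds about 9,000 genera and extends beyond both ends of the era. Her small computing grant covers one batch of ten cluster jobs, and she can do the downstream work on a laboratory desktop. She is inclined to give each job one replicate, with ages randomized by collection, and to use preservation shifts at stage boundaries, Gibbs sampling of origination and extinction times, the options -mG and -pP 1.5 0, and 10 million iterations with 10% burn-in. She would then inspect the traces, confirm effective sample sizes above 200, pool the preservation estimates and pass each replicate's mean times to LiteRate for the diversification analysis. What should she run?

Most of this design suits a single batch. Randomizing ages by collection keeps fossils found together at the same age, and data extending beyond the Mesozoic move edge artifacts away from the interval of interest. Stage boundaries introduce many preservation parameters, but 9,000 genera should support them. The option -pP 1.5 0 estimates the prior's rate from the data, and the resulting shrinkage should mainly affect poorly sampled stages. Passing mean times to LiteRate discards some uncertainty, although separate replicates retain the part due to dating.

The more serious question is how the Gibbs sampler interacts with -mG. The sampler gains its speed by drawing origination and extinction times directly from distributions set by the preservation and birth-death rates, and in doing so it brings its own assumption about preservation. It appears to use stage rates shared by all genera, whereas -mG lets rates differ among genera. The times could then be drawn under one model and the preservation parameters fitted under another. This depends on the implementation and is not certain, but the resulting bias could survive smooth traces and effective sample sizes above 200.

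The gamma option also makes each preservation likelihood more expensive by evaluating several rate categories. Removing it has a real cost, since genera differ in preservability and the ranges of rare ones may be underestimated. However, her target is variation among stages, and abandoning Gibbs sampling instead would leave roughly 18,000 times to mix slowly, risking the whole grant on unconverged chains.

She should run the ten replicates with Gibbs sampling, stage shifts and -pP 1.5 0, but omit -mG. Before submitting, she should time a short desktop run of that exact command to confirm that 10 million iterations fit the cluster's time limit. Trace inspection, pooling and LiteRate can then follow as intended.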